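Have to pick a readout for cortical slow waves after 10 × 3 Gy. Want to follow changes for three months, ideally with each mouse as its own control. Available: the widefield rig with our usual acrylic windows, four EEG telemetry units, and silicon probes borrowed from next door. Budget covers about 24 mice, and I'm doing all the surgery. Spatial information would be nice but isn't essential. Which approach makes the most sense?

I'd use EEG with skull screws. It measures slow waves directly in natural sleep, stays stable for months and keeps surgery simple. However, your four units must rotate between mice. If they're fully implanted, use inexpensive headmounts and a tethered amplifier instead.

1. Allocate 12 irradiated and 12 sham mice in staggered cohorts, since baselines alone won't control for aging or repeated anesthesia.
2. Implant frontal and parietal screws, a cerebellar reference and neck EMG wires. Have your physicist check the dose around the metal first.
3. Allow two weeks for recovery, then record two baselines of 48 hours each.
4. Repeat at one week and at one, two and three months after the last fraction, keeping each mouse on the same unit.
5. Make NREM delta power (0.5 to 4 Hz) relative to baseline your primary outcome, with wave slope, density and sleep time as secondary measures.

Widefield is better if propagation becomes the question or you can't get enough EEG capacity, but it needs GCaMP, hemodynamic correction and windows that stay clear. Your regimen can degrade implanted acrylic windows, which could mimic weaker slow waves, and shams won't control for that. The size of the artifact is uncertain, so unless you first confirm that irradiated windows stay as clear as sham ones throughout follow-up, implant after irradiation and replace each mouse's baseline with shams matched for animal and window age.

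Save the borrowed probes for terminal laminar recordings in a few mice. Before committing the cohort, take two pilot animals through surgery and confirm that the headmount fits your irradiation holder.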